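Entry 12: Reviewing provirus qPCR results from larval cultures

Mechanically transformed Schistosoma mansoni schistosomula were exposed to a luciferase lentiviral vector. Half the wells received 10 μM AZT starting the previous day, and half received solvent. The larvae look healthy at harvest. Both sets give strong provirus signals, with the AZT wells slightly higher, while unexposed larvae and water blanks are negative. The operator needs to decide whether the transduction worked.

Most people first repeat the run with nevirapine, reasoning that the worms may not convert AZT to its active form. This is unlikely to settle anything. Nevirapine requires no activation, yet it too can leave the signal undiminished in intact schistosomula, as can a diketo acid integrase inhibitor. Equal or somewhat higher readings are expected even when integration has occurred. The cause is unknown.

Keep the samples, and base the decision on heat inactivation and junction sequences.

1. Set up new wells with active, DNase-treated vector and with the same dose incubated for two hours at 65°C. Assay early and late vector cDNA after 24–48 hours. Heating should bring both close to background.

2. Run two independent preamplifications, each pairing the vector with a different set of host retrotransposon anchors. Follow with vector-specific qPCR. Divide the preamplified copy number by that of unamplified DNA at the same dilution. Look for a clear excess in the active wells.

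3. Sequence across vector–genome boundaries. Accept a read only if it has the vector end and 30 or more uniquely mapped host bases at mapping quality 30. Discard duplicates and combine sites within 250 bases. Do this even if the heated wells are clean, since intact particles can deliver DNA without integrating it.

4. Record how many junctions join the long terminal repeat's terminal CA directly to host DNA, as integrase does. Expect something like one in ten, possibly fewer. The remainder may include recombination or library artifacts, so do not report the whole signal as intact provirus.

5. If you retain the drug wells, label them exploratory and test both stocks in mammalian culture. A block there shows only that the reagents are functional.

Signal that disappears with heating, together with authentic junctions, supports transduction despite the AZT result. Signal that survives heating or yields no junctions suggests plasmid carryover or unintegrated DNA. Luciferase expression needs its own assay.

The guidance on drugs rests on little evidence and allows for modest inhibition. Check sensitivity yourself in other stages, other species or dissociated cells.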